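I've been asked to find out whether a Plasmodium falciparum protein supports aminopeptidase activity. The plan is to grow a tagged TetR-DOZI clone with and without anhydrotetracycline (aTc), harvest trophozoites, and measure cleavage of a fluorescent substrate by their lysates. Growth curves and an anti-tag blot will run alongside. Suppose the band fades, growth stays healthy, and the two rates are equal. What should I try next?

My instinct is a longer washout, but both of my samples come from one modified line, and I'm calling one of them normal. If preparing a control does some of the damage intended for the test group, only the leftover damage shows up as a difference.

Fly researchers meet this when silencing neurons. Their control animals express a disabled version of the silencing protein, which can itself weaken behaviour, possibly through indirect toxicity.

My equivalent is the culture on aTc. If it has already lost activity, I could dismiss a protein that matters. Such lines can be impaired in transport, probably through incomplete rescue, although tags and selection may contribute. For an enzyme, I can only suspect it.

Still, good growth doesn't establish that a TetR-DOZI line works normally, and equal rates could be two defective rates. So next I'll assay the unmodified parent and the clone, each with and without aTc, at matched stages, recording absolute cleavage per parasite. I'll compare the clone on aTc with the parent on aTc first. If they match and withdrawal still does nothing, I'll try an inducible knockout. If the clone is low, I'll report an impaired line with no detectable effect of further depletion, and investigate with independent clones and a tag-only control.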